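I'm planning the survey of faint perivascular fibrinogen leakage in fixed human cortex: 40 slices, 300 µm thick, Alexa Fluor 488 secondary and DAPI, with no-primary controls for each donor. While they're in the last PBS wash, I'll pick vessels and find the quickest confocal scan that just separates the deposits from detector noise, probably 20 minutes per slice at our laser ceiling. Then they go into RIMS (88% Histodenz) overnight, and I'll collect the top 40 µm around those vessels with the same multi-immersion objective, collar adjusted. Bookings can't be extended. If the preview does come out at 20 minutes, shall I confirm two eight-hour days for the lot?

Forty slices at 20 minutes take 13 hours 20 minutes, which leaves four minutes per slice for mounting and finding your vessels again, assuming the controls are among the forty. With the laser at its ceiling and the deposits only just above noise, any loss of signal has to be paid for in time you barely have.

Your preview measures the photons those deposits deliver in PBS. To set the booking, it has to stand for what they deliver after a night in RIMS, so the light must get in and out at least as well, and the dye must emit at least as well. The optical part is reasonable. You keep the objective, correct the collar and reduce scattering, although the gain from clearing may be modest in the top 40 µm. The no-primary controls address autofluorescence being mistaken for leakage, but cannot tell you how bright the label will be.

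That leaves the dye, which you will have moved into a very concentrated solution of a triiodinated aromatic compound. Heavy atoms such as iodine can quench fluorescence, and Alexa Fluor 488 on an antibody is exposed to the medium. The slice could therefore become clearer while the deposits become dimmer. I can't tell you the net change, but a small one would matter. Even with noise set by photon counting, a 20% signal loss turns 20 minutes into 25, and scanning alone exceeds your sixteen hours. If detector noise dominates, the penalty is steeper. Keeping the original settings would instead risk scoring faint leaks as absent.

So don't confirm on the PBS preview. Put one slice with faint deposits into RIMS overnight, return to the same vessels, and find the scan that separates them from noise down to 40 µm, timing the handling too. If that total, multiplied by all slices including controls, fits within sixteen hours with some slack, confirm the two days. Otherwise, book the longer period that the RIMS timing requires.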